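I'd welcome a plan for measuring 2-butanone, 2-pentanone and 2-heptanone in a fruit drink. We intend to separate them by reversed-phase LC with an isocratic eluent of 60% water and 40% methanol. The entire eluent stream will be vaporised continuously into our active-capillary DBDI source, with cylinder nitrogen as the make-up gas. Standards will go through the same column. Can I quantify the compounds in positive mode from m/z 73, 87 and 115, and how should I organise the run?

Calibrate those three MH⁺ ions through the complete LC method, using the same eluent and flows as for the drink. They are the right ions to start from. The situation in which small ketones mostly fragment in this source is very dry gas, with only a few ppmv of water. Your vaporised eluent delivers water throughout every run, so the cylinder nitrogen does not create that condition, and you can expect ordinary soft ionisation.

1. Start the eluent, vaporiser and discharge, and wait for steady pressure and a stable background. Make sure that the liquid evaporates completely and does not condense in the transfer line.
2. Inject a solvent blank in full-scan mode to see what lies at your three masses.
3. Inject each ketone separately. Note its retention time and confirm MH⁺ at m/z 73 for butanone, 87 for pentanone or 115 for heptanone. Hydrates or solvent clusters may accompany it, and proton-bound dimers can appear at higher concentrations.
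4. Prepare mixed standards covering the expected range. Keep the vials full, capped and cool, because these compounds evaporate readily. Plot peak area against concentration, and use only the range that your calibration describes well.
5. Clarify the drink in closed tubes and inject it under identical conditions. Assign peaks by both mass and retention time, since an isomer would give the same MH⁺.
6. Spike a portion of the drink with known amounts to check recovery and matrix effects. If the response differs from that in clean standards, use standard addition.
7. Insert blanks and a mid-range standard at intervals to monitor carryover and drift. Dilute and reinject any sample above the calibrated range.

Because the separation is isocratic, the water supply is already steady across standards and samples, and a bubbler would add nothing useful. Go ahead with your present gas arrangement and quantify from m/z 73, 87 and 115.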